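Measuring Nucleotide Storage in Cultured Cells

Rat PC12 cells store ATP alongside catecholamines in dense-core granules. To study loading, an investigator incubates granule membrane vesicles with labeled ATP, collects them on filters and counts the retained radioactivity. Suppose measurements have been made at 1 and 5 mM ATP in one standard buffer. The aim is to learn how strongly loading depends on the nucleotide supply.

Identical buffers need not activate transport equally. In bovine chromaffin vesicles, the most favorable chloride concentration climbs from about 5 mM at 1 mM ATP to perhaps 10 to 20 mM at 4 to 8 mM ATP. A comparison in one buffer therefore mixes substrate dependence with chloride regulation. Whether rat vesicles share these values must be checked directly.

At each ATP concentration, vary chloride from 0 to 100 mM, spacing points closely below 20 mM and replacing omitted chloride with gluconate. Subtract matched bafilomycin blanks, then compare the peak rates. With additional ATP levels, fit optimal chloride = a + b × [ATP] to choose buffers within the measured range.

The descending limb of each curve should not be attributed to a failing driving force. Oxonol V provides the check, since roughly two thirds of its potential signal can remain when uptake has disappeared.

Other ingredients also matter. Sulfate and phosphate inhibit at a few millimolar, and phosphoenolpyruvate at tens of micromolar. Use magnesium acetate, and regenerate ATP with creatine phosphate and creatine kinase.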